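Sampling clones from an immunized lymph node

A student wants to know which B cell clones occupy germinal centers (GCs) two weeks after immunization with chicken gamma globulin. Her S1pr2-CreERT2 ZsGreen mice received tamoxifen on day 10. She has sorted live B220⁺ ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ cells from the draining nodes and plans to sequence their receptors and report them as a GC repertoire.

Green cells arise wherever S1pr2 is expressed during tamoxifen exposure, including among activated B cells that become memory directly. Assigning GC ancestry to labeled CD38⁺ GL7⁻ memory cells therefore requires a division reporter. This student's cells, however, are CD38⁻ GL7⁺ CD95⁺, which identifies current GC cells and excludes that memory population. She should sequence them as planned, group related receptors into clones, and report their frequencies. Accounts of the driver's specificity differ among laboratories, so in such work, confirm the phenotype with a routine post-sort purity check.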